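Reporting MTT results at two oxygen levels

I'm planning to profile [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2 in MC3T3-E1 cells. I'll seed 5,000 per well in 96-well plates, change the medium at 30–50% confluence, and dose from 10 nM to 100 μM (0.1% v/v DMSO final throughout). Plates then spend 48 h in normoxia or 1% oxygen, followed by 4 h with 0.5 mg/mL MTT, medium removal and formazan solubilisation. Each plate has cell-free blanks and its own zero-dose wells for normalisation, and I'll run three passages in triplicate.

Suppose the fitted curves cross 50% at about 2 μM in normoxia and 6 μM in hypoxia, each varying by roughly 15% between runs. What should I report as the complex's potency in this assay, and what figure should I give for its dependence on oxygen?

I picture a cell receiving fresh medium, then accumulating this lipophilic cation over two days. It also meets 0.1% DMSO, which might affect growth differently at the two oxygen levels. But that dose is usually well tolerated, and its zero-dose neighbours receive the same solvent in the same atmosphere. A threefold shift would need an implausibly strong interaction with the complex.

Is the cell still hypoxic when measured? Its medium takes perhaps a few hours to lose oxygen, a small share of 48 h. It may reoxygenate during MTT addition, but four hours cannot undo two days of lost growth, and shared changes in dye reduction largely divide out against that plate's controls. A living cell with impaired metabolism also makes less formazan, so I would describe the endpoint as MTT signal, without equating it with killing.

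I would report 48 h MTT IC50 values of about 2.0 ± 0.3 μM in normoxia and 6.0 ± 0.9 μM in 1% oxygen, taking 15% as the between-run standard deviation. The hypoxia/normoxia IC50 ratio is about 3, with a propagated spread of roughly ±0.6. The complex is about threefold less potent under hypoxia in this assay.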